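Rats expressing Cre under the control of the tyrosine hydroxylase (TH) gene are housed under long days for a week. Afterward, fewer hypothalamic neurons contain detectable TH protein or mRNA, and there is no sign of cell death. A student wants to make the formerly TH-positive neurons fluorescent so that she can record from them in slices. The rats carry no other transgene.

Question 1. Why is it premature to rule out a Cre-dependent virus?

Answer. Recombination needs only Cre protein, which can remain after TH becomes undetectable.

Question 2. How can she tell whether these neurons are reachable?

Answer. Evidence comes from neonatal mice, so she must stain her own rats at injection age for Cre alongside TH protein and, separately, TH mRNA. Unchanged Cre counts with a larger TH-negative share than in controls indicate access.

Question 3. What should she then inject?

Answer. She should promptly deliver a Cre-dependent herpes simplex reporter, which labels within days, because Cre may not last.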